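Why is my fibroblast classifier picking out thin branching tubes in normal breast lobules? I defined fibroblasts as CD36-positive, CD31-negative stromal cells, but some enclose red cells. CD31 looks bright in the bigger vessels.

Those tubes are almost certainly capillaries. In normal breast lobules they are strongly CD36-positive but can show little or no CD31, even when larger vessels are bright, so your definition drops them into the fibroblast class.

This varies between labs, so check the CD31 channel alone over a few tubes, with the contrast turned up, to separate three possibilities:

1. If CD31 is absent, expression is probably too low to detect. Try pH 9 retrieval and more primary, but the tubes may stay negative, and vWF often misses them too. Confirm them by a laminin sheath or continuity with CD31-positive vessels, or test VE-cadherin or ERG. ERG is nuclear, so it suits cell-based classification. Avoid CD34 for exclusion, because normal breast fibroblasts express it.
2. If CD31 is faint but present, your cutoff is too high. Reset it using capillaries containing red cells as positives and vessel-free stroma as background.
3. If CD31 is clear but falls outside the cell outlines, segmentation is missing the thin cytoplasm or picking up adjacent pericytes, which also express CD36.

In each case, build a pixel-based vessel mask covering both CD31-positive vessels and confirmed CD36-positive capillaries, expand it by about 3 to 5 µm, and exclude it before classifying.

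I'd also replace CD36 in your definition with a positive fibroblast marker such as PDGFRα, since fibroblasts may show little CD36, while adipocytes and some macrophages express it. If you can't restain, train a separate capillary class and check it against hand-annotated lobules.

Rerun any normal versus tumor comparison afterward, because carcinoma vessels tend to be CD31-positive and CD36-negative, a shift that could masquerade as a loss of CD36-positive fibroblasts.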